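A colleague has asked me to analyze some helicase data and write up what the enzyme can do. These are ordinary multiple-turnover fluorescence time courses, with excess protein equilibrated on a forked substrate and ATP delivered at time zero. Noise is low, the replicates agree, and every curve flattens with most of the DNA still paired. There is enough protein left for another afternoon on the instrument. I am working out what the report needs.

Calling this a weak or poorly processive enzyme would treat the outcome of one protocol as a property of the protein. Every replicate met DNA before ATP, an order that can lower the plateau roughly twofold. Their agreement cannot reveal a bias they all share.

I'll spend the afternoon on a paired comparison. One sample will sit with fork and be started with ATP. The other will sit with ATP and magnesium and be started with fork. I'll hold both for five minutes and keep temperature and final concentrations equal. Even a purely monomeric preparation needs this check.

For each curve I'll fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], keeping the second phase only if needed, and compare A1 + A2 and the rates. Any improvement should disappear with ATPase-dead protein.

I can't assume a gain, since the effect rests on one helicase and has no settled mechanism. Matching curves would send me to reannealing, inactivation and ATP depletion. Either way, I'll label every yield with its mixing order, substrate and turnover regime.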